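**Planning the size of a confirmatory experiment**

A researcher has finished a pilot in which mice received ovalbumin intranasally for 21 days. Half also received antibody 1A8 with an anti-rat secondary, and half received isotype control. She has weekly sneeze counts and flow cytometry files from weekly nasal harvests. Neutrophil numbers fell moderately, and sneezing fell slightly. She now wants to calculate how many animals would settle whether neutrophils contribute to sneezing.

A sample size is useful only once we know what the treatment removes. Nasal neutrophils include Siglec-F+ and Siglec-F− cells, and prolonged 1A8 with secondary may suppress the former more reliably. A moderate overall fall can conceal near elimination of one population and survival of the other. Adding mice would do nothing to test cells that remain in place.

She should first identify extravascular CD11b+ neutrophils by intracellular Ly6G, since treatment masks the surface epitope, and separate them by Siglec-F. If her panel lacks these stains, the pilot needs repeating. Each subset then gets its own weekly percentage, absolute count and depletion estimate, with a confidence interval:

Depletion (%) = 100 × (1 − treated mean count / time-matched control mean count).

This check is essential because the pattern is thinly documented and does not appear in every laboratory. If both populations stayed low, she can size the experiment as intended. If Siglec-F− cells persisted, she must improve their depletion or narrow her question, because unchanged sneezing would leave their role open.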